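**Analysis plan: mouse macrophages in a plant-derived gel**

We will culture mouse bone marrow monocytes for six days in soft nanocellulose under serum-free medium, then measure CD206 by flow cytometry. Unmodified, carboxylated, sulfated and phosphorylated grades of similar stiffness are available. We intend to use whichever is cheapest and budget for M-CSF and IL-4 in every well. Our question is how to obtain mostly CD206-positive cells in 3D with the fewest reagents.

Choosing on price would overlook the gel's own activity. Phosphorylated nanocellulose makes most human blood monocytes CD206-positive without added cytokines, while carboxylated and sulfated grades seem less effective and unmodified gel matches untreated plastic. Adding cytokines everywhere would hide any such effect in our cells.

We will therefore split cells from each of about three mice among cytokine-free phosphorylated gel, untreated plastic and plastic with mouse cytokines. The last group will get 50 ng/mL M-CSF at seeding and 20 ng/mL IL-4 on day three. All will use serum-free MammoCult with 4 µg/mL heparin. On day six, we will digest each gel with 100 µL of 5 mg/mL cellulase for an hour at 37 °C and compare CD206 and live-cell yield within each animal.

Is the gel sure to replace the cytokines? No. The effect is known in human cells, and it may not carry over to mice.

We will adopt the gel, calling its cells M2-like, if enough survive and CD206 clearly exceeds untreated plastic and nears the cytokine group. Otherwise, we will keep the cytokines.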